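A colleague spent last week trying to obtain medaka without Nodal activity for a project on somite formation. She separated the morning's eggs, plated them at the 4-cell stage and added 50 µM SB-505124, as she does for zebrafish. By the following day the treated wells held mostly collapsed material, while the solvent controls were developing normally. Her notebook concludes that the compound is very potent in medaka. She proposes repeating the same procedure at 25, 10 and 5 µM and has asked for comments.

The proposed repeat keeps the most likely cause of the failure, which is the starting stage. Medaka are reported to fall apart if SB-505124 is applied before they become blastulae, although zebrafish tolerate it. The reason is unknown, and the collapse should not be read as a strong Nodal phenotype. A dilution series started wholly during cleavage could miss the usable window altogether.

She should again separate the eggs with forceps and leave the chorions in place. They should then develop in 24-well plates at 28 °C in plain medium containing 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4.

The essential change is to withhold the drug until stages 10–11, some 6–8 hours after fertilization. She should confirm under the microscope that each embryo is a blastula and remove younger ones. Gastrulation is too late, since Nodal will already have signaled.

At that point she should apply 7.5 µM, with no washout. The chorion does not call for more. The amount of stock equals final volume × final concentration ÷ stock concentration, which gives 6 µL of 10 mM stock for 8 mL. Siblings should receive matching solvent at the same time.

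She should photograph the wells at 5-minute intervals at 28 °C between about 8 and 45 hours after fertilization, reserving judgment until late segmentation because the yolk, droplets and filaments hide earlier changes. Success means whole embryos with missing somites, severe central nervous system defects and, frequently, a single eye. Disintegrated embryos belong in a separate column. Weak defects would justify a different concentration, still begun at the blastula stage.

How often early exposure destroys embryos, and how that depends on dose, is not documented, and the recipe comes from a single strain. If she has spare eggs, she can test several doses at each of several stages and score survival and phenotype independently.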